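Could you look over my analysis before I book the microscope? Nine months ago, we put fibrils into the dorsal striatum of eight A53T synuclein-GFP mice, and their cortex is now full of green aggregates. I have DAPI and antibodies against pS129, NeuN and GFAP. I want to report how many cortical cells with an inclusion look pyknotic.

Most people would confirm each inclusion with pS129, but that discards a small unstained subset often found in pyknotic cells, so death comes out too low. Instead, pick fields and inclusions from bright, compact or flame-like GFP, calibrated against unseeded transgenic littermates. Read pyknosis and pS129 afterwards, and report the pyknotic share of all those cells per mouse. The bias is poorly quantified, so show positives and negatives separately too.

Also separate NeuN from GFAP cells. This late, durable astrocytes may carry most inclusions, masking rapid neuronal death.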